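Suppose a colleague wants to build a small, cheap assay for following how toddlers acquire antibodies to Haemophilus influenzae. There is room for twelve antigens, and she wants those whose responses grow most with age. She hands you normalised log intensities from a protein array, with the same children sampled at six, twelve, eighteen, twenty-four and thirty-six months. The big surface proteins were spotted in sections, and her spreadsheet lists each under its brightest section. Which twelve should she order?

Your ranking depends on how those sections become one number. Imagine a protein with four sections. One is already very bright at six months and stays there, because either the response or the scanner has reached its limit. The other three each gain two log units. Her spreadsheet records no change, and a good candidate drops off the order. If you check whether the brightest section ever changes identity, you will find that it never does, and you will be falsely reassured.

So go back to the sections. For each child and protein, compute the Pearson correlation across ages for every pair. Five ages give noisy correlations, so average over pairs and children. Use proteins near background as your yardstick. Real antigens should generally beat them, and you flag any bright protein that does not.

Now draw each section against age, beginning with the flagged proteins. This is the step that decides things. Do you see a high, level line with others climbing beneath it, or one responder above silent neighbours? Look at the raw intensities for saturation too. If you can, probe the array with unrelated human monoclonal antibodies. If they leave the bright spot alone, that argues against nonspecific capture. Brightness alone never justifies deleting it, since it may be the strongest real response.

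Where the level line hides change, add up all the log signals, including that one, and divide by the number of sections. Use identical sections at every age, and leave single spots as they are. Our imaginary protein now gains one and a half units. For a lone unsaturated responder, keep the maximum, because averaging would quarter its gain.

Before ranking, compare trends from the mean, the maximum and each section. If the mean still looks flat, show her the dominant region and the remainder separately. The evidence for this problem is narrow, and sections often move together, so diagnose it before you rescore.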